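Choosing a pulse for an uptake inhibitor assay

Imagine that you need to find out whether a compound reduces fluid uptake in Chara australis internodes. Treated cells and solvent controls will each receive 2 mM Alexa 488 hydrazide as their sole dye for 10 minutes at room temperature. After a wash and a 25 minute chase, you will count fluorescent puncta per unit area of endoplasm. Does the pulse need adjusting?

No adjustment is needed. Brief room-temperature loading becomes misleading in Chara when Alexa 488 hydrazide is paired with FM4-64 and endosomes showing only one colour are taken as evidence of sorting. Fewer than three in five Alexa endosomes display the membrane dye under those conditions. For that kind of work, both dyes are loaded on ice for 45 minutes and chased warm for about 40.

Your assay has one dye, and no conclusion rests on overlap. The 10 minute pulse produces countable Alexa puncta, and the comparison is between groups labelled in the same way. Chilling would add a temperature shift that the question does not require.

Match the solvent concentration, pulse, wash and chase across groups, staggering the start times so that each cell is imaged at the same interval. Use the same imaging depth, acquisition settings and counting threshold throughout. Calculate puncta per unit area for each cell, and compare treated cells with controls using the warm pulse you planned.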